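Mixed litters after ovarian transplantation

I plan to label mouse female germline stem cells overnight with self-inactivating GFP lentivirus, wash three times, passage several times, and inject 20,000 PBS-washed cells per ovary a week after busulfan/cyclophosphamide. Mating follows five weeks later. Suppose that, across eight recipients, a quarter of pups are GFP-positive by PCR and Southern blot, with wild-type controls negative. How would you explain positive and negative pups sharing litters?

A lentivirus integrates into one chromosome of a pair, so a labelled stem cell is hemizygous at each insertion site. With one insertion, meiosis passes GFP to about half its eggs. Mixed litters from wild-type fathers are therefore expected even if every egg comes from a labelled donor cell.

Could carried-over virus have labelled host oocytes instead? That would require infectious particles to survive three washes, several passages at 37°C and a final PBS wash. The vector cannot replicate and loses infectivity over hours to days, so carryover cannot plausibly account for a quarter of the pups.

The positive pups therefore indicate transmission from the transplanted cells. Their negative littermates can come from donor eggs that did not inherit the insertion, donor cells that were never transduced, or host oocytes that survived chemotherapy. Silencing cannot explain them, because PCR and Southern blotting detect DNA. With one insertion per labelled cell, 25% positive pups implies that roughly half of all offspring came from labelled donor cells, or fewer if cells carried several unlinked insertions.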